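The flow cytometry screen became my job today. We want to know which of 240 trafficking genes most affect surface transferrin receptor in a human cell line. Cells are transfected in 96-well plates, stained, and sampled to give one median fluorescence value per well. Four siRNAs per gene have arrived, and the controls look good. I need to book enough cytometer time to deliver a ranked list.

Each fluorescence value arises from the intended knockdown plus whatever else that sequence silences, and reruns reproduce both. Four siRNAs sharing a well can give as reproducible a gene score as four wells averaged, in a quarter of the sampling time. I'll therefore mix them at 5 nM apiece, transfect on two days, and order genes by their average plate-normalized signal. Spare bookings go to different sequences against the strongest candidates.

Experience elsewhere varies, so I'll test a subset both ways, with matched replication, for agreement with an independent supplier's reagents.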